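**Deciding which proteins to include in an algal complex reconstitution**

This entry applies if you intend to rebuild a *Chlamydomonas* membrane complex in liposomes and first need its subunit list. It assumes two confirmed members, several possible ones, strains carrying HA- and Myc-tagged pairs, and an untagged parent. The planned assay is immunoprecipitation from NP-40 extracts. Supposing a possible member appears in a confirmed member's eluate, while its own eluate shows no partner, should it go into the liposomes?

**Interpretation.** Keep it under consideration. True subunits of the ER membrane protein complex in insect-stage *Trypanosoma brucei* often precipitate one way only. Should the algal complex share that behavior, insisting on both directions would leave your reconstitution short of parts. Laboratories get differing results, so find out what your confirmed pair does.

**Procedure.**

1. Begin with native electrophoresis, which keeps complexes assembled. Solubilize crude membranes in 1.5% digitonin and use 4–12% gels, borrowing the trypanosome conditions as a starting point. Probe the untagged parent with each antibody and discount shared bands. Anti-HA alone can mimic a complex.

2. Use one extract of the confirmed pair for a native blot and both pull-downs. Load 1% of input, 3–10% of eluate for the captured protein, and the remainder for its partner. Add a pull-down lacking tagged bait and a blot for an unrelated protein.

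3. If the pair co-migrates but precipitates one way, waive reciprocity. If both ways succeed, your one-way candidate needs step 5. If the complex disintegrates under mild extraction, do not judge membership from these gels.

4. Run the candidate next to the bait. If its band is missing, lower the detergent stepwise before retagging, dropping it or labeling it merely associated. A sharp bait band can come from a complex that has lost a subunit.

5. Resolve doubts by depleting a confirmed member and following the candidate on native and denaturing blots. A vanished native band with surviving protein favors membership. A lower total amount says little, as non-members fall too. An unaltered band rules nothing out, as assembly does not need every subunit.

**Decision.** Accept clean two-way interactions, and hold proteins that only co-migrate as provisional. Put into the liposomes those that repeatedly co-migrate and specifically co-precipitate at least one way.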